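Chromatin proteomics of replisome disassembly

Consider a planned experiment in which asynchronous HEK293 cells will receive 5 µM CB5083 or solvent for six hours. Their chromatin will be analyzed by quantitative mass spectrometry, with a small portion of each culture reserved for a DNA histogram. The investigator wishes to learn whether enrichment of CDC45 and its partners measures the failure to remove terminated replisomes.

Bulk chromatin pools finished replisomes with unfinished ones. CB5083 curtails synthesis and substantially delays S phase despite a normal histogram, so stalled forks probably add to the enrichment.

Progression must therefore be measured in sister cultures. Label them with 10 µM EdU for 20–30 minutes, wash, and then begin treatment. Sample at zero, six and approximately eight hours. For undivided EdU-positive cells, compare the increase in (mean DNA signal − G1 peak)/(G2 peak − G1 peak) between drug and solvent. Present this lag with the protein ratios, and do not assign the whole enrichment to terminated replisomes.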